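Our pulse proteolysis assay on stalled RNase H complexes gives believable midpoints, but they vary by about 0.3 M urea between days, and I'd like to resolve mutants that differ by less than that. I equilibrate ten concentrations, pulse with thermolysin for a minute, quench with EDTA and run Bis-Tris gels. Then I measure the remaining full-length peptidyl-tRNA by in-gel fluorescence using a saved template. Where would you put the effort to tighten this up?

I'd put the effort into running wild type alongside every mutant, from the same urea dilutions and protease mix, and reporting the paired midpoint difference. Whatever shifts the whole curve that day then largely cancels.

Of the underlying causes, I'd suspect the urea first, since 0.3 M is only a 10% error at a 3 M midpoint. Check each stock by refractometry, make one large dilution series in complete buffer and freeze single-use sets. Include the volumes of complex and protease when calculating final concentrations, and hold magnesium constant, as it affects both the ribosome and RNase H stability.

Check the saved template too. On low-pH Bis-Tris gels, peptidyl-tRNA can run faster after incubation at intermediate urea concentrations, and a band slipping out of its box would look like proteolysis. This may not happen with your construct, so overlay the template on your old scans and, if it clips bands, refit with boxes centred lane by lane. If unsure that a lower band is full length, treat a portion with RNase A, which should level the row if the shift comes from the tRNA.

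Next come temperature and equilibration. Use a block at 25 °C for both incubation and pulse, and fix the incubation time. RNase H can equilibrate slowly, so compare your usual time with one three times longer. If the midpoint moves, extend it, checking that the peptidyl-tRNA survives in undigested controls.

Then standardise the pulse. Use single-use thermolysin aliquots from one batch, stored with calcium, and stagger tubes so that each gets exactly a minute. Make sure the EDTA comfortably exceeds calcium and magnesium combined. If halving the protease or doubling the pulse moves the midpoint appreciably, digestion is either incomplete or eating into the folded population.

To locate the problem quickly, run three independent wild-type curves in one day from one prep. Tight agreement implicates daily reagents, temperature or prep differences, while the same 0.3 M scatter points to pipetting, timing, box placement or loading. In that case, add a fluorescent loading standard with the quench.

Finally, put six of your ten points within the transition, keeping two on each baseline, and fit with a shared m-value unless a mutant clearly differs. With three or four paired repeats, resolving 0.1 to 0.15 M is a reasonable target.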